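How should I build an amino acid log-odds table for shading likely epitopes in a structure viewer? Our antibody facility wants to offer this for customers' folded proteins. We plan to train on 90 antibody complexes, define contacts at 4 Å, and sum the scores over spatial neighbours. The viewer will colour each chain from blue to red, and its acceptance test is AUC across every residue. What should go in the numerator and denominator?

Best answer: The denominator takes more thought, because you are choosing a comparison group for a score that will be tested against everything. A score learns only the differences between the groups that you show it. Make the controls resemble the positives in some respect, and it loses that distinction, even if the test would reward it.

Your positives lie on the surface, while your test negatives include the core. The natural choice of exposed residues as controls would cancel the large compositional difference between surface and core, leaving the faint one between epitopes and other surface. Your AUC would drop, and a usable viewer might fail acceptance. A separate exposure term doesn't fully repair this, probably because summed composition describes a region in ways that geometry misses.

So keep buried residues in the denominator. Within training folds split by homology, count the contact residues as epitope and all remaining antigen residues as background, with no accessibility filter. Down-weight redundant sequences, add pseudocounts, and take the log of epitope frequency over background frequency for each amino acid. Sum these values within a Cα radius k, weighting a neighbour at distance d by 1 − 0.8d/k. Tune k between 4 and 28 Å, expecting the best value near 22 Å.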